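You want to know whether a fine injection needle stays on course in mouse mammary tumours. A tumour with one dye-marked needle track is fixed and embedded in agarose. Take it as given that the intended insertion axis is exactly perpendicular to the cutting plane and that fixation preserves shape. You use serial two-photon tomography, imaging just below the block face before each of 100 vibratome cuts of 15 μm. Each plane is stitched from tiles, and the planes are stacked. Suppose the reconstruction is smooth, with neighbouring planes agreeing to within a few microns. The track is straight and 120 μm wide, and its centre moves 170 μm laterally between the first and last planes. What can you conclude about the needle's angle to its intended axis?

One hundred planes span 99 intervals of 15 μm, or about 1.5 mm. A lateral movement of 170 μm over that depth gives an angle of roughly 6.5 degrees. That is the tilt in the reconstruction, and we must decide whether it belongs to the needle.

Tilted mounting and fixation distortion are excluded by your assumptions. The track's width is not a serious problem, because its centre can be located much more finely than 120 μm. Uneven dye spread would be unlikely to produce a straight displacement larger than the whole track. Imaging before cutting also avoids the distortions of loose sections.

But the last plane is also acquired after many more cuts and stage movements than the first. If the block creeps, or the stage or stitched origin shifts slightly in the same direction each cycle, the stack becomes sheared. A perpendicular track then appears straight and tilted.

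Does the smoothness exclude this? Dividing 170 μm by 99 gives only 1.7 μm per plane, comfortably within your agreement of a few microns. Random errors of that size would accumulate to just a few tens of microns, so they cannot explain the result. A consistent bias could explain all of it. Neighbouring planes would match equally well either way, and the tumour's outline cannot settle the matter because its true shape changes with depth.

I would report a straight track with an apparent tilt of 6.5 degrees, leaving the needle's true deviation unestablished. The one check is to run a block containing a reference line, independently known to be perpendicular to the cutting plane, through identical cutting and stitching. An upright reference would support a real deviation, while a leaning one would estimate the bias. I am confident that smoothness alone cannot distinguish these cases, although drift remains only a possibility.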